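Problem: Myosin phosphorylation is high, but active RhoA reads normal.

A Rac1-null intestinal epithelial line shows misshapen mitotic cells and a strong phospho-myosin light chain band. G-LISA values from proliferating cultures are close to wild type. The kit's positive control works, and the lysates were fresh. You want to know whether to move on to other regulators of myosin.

Likely cause: RhoA may be overactive only in G2. Cells in other phases dominate an ordinary lysate and pull the genotype ratio toward one. Loading more protein leaves that proportion unchanged.

Remedy: Repeat the assay on G2-enriched cells of both genotypes, beside asynchronous and double-thymidine G1/S cultures. Begin with RO-3306 at around 9 µM for 16–20 hours, choosing the shortest exposure that gives similar DNA profiles without killing cells. Keep cultures subconfluent and in constant serum. Avoid nocodazole, which traps cells in mitosis, where these mutants may die.

Lyse on ice the moment the block finishes. Mutants can enter mitosis within roughly a quarter of an hour of washout while controls lag behind. Equalize protein and compare genotypes phase by phase in at least three independent experiments, measuring myosin phosphorylation in the same samples.

Interpretation: A G2 excess keeps RhoA in play, although this pattern is not established across cell types. Test its importance by seeing whether Y-27632 or 5 µM blebbistatin restores rounding in unsynchronized cells, since arrest can alter signaling.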